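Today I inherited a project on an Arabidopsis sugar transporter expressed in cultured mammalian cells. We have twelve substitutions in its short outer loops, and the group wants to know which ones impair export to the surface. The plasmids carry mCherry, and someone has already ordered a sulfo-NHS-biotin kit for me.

My concern is that loop substitutions could alter lysine accessibility, making normal export look defective. I need models showing exposed extracellular lysines, clear of the membrane and salt bridges, that every substitution leaves undisturbed. I also need a known surface version to label far better than an ER-retained one. Without both, I will switch to confocal imaging with EGFP-CAAX, dividing green intensity in pixels passing both thresholds by all green intensity above threshold. Fine rankings are unvalidated, so I will pursue large changes and verify them in plasma membrane fractions alongside the retained control.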